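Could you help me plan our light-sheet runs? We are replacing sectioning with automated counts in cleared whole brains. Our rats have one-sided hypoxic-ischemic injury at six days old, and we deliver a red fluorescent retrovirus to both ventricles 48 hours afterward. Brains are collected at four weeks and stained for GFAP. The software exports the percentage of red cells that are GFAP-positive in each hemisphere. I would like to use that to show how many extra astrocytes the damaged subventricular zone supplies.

Export the raw totals too, because the damaged hemisphere will probably contain fewer red cells. The virus needs dividing cells, and the injury likely removes many of those progenitors before injection, even while rare stem cells expand. A percentage can then climb without any added astrocytes.

For each brain, divide the injured red total by the contralateral total in matching regions. Multiply this by the fold change in GFAP-positive share. Claim extra labeled astrocytes only if the product exceeds one. The shortfall's size is poorly established, so clear a few brains before fixing cohort size.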